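J23101 is a short piece of DNA against which the strength of bacterial gene switches is rated. A regulator called LuxR, together with its chemical trigger, can turn it down by an unknown route. Any switch rated against it then seems stronger.

Yeast researchers rate DNA repair against colonies produced by an intact DNA circle. Circles bearing chromosome-end repeats can fail in cells short of the enzyme Pif1, probably because of those repeats, making repair look too good or impossible to calculate. Both yardsticks change with the thing being tested.

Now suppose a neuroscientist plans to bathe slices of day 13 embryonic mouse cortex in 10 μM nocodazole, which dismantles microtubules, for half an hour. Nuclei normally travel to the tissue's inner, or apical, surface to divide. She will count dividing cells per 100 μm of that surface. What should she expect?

Her yardstick is also in the bath, and a longer one makes any count look sparser. As it happens, microtubules keep these cells tall and narrow. Without them, the wall can thin and its surface lengthen by about a quarter. She could see a 20% decline, and infer blocked travel, with no dividing cell missing.

Not every laboratory finds the same, so she should check. She can't swap in another surface, but she can trace it between fixed landmarks before and after treatment. Dividing its fold growth by that of solvent-treated slices gives an expansion factor. She should multiply treated density by this before saying anything about migration or division.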